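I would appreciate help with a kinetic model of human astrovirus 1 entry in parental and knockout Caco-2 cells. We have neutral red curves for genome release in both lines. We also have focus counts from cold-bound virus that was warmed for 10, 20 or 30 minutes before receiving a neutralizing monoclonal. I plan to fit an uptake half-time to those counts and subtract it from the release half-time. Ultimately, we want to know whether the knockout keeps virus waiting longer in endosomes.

That subtraction would give a meaningless residence time, possibly a negative one. Escape from antibody can lag behind genome release despite uptake happening first. In unmodified Caco-2 cells, allow roughly an hour for half-escape from a monoclonal and two for serum, against three quarters of an hour for release. These are loose guides from few reagents, but your series probably ends before its midpoint.

1. Hold the antibody, dilution, exposure and temperature constant, and verify that addition at time zero nearly abolishes foci.
2. Repeat in both lines, keeping your early points and adding 60, 120, 180 and 240 minutes. Continue if counts keep rising.
3. Divide each count by that line's no-antibody count, and interpolate where the ratio crosses 0.5.
4. Within each assay, divide the knockout half-time by the parental half-time.

Similar fold delays would support slower entry, without locating the delay in endosomes. For your model's internalization term, make a separate measurement that inactivates surface virus without antibodies, such as a chemical or enzymatic treatment validated on cold-bound virus.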